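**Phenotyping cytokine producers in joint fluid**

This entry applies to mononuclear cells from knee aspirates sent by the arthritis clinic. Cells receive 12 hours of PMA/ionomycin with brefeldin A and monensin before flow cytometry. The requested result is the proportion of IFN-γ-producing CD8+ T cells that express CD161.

1. Stain viability, CD3 and CD8 first. Withhold anti-CD161, because stimulation apparently internalizes its target and surface staining undercounts positives.
2. Fix and permeabilize with Foxp3 buffers to admit antibodies, then block Fc receptors to limit background.
3. Add anti-CD161 clone DX12 with anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C. DX12 still binds after this fixation.
4. Wash twice in that buffer, acquire, and divide CD161+ producers by all producers. This counts surface plus intracellular CD161.
5. Check against identically processed unstimulated cells, because complete recovery is unproven.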